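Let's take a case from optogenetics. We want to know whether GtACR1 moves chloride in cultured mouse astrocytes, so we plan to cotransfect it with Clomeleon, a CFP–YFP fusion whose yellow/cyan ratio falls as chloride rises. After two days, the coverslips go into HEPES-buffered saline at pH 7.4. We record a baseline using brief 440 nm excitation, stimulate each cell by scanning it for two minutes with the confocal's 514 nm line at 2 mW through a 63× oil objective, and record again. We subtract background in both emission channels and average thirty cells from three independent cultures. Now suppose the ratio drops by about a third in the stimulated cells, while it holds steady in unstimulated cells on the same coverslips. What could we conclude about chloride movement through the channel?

We could conclude nothing about chloride movement yet, because the stimulation alone would be expected to lower the ratio by bleaching YFP.

The 514 nm line sits almost exactly on YFP's absorption peak, while CFP barely absorbs it. Focusing 2 mW through a high-aperture objective and scanning one cell for two minutes is essentially an acceptor photobleaching protocol, and it delivers far more light than GtACR1 needs to open. As YFP is destroyed, yellow emission falls, and cyan emission rises because CFP has lost its energy transfer partner. Rising chloride gives the same signature by quenching YFP. A drop of a third is well within what bleaching could produce.

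Our unstimulated neighbours cannot separate these explanations, since they escaped both the channel activation and the bleaching. Background subtraction does not help either, and averaging thirty cells only measures a systematic error more precisely.

The direction of the change gives us another reason for doubt. Cultured astrocytes usually accumulate chloride above electrochemical equilibrium, so opening an anion channel should tend to let chloride out and raise the ratio. Bleaching could even be hiding a real efflux.

We should first give the identical scan to cells expressing Clomeleon alone, where we would expect a similar drop. We should then stimulate with far weaker light, such as brief widefield green pulses at roughly 1 mW/mm² or less, and confirm that these leave the ratio steady in cells without the channel. We should also keep the 440 nm measuring light dim, since it can open GtACR1 too. A ratio change that requires GtACR1, recovers after stimulation and shifts predictably when we alter external chloride would then be good evidence that the channel moves chloride.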